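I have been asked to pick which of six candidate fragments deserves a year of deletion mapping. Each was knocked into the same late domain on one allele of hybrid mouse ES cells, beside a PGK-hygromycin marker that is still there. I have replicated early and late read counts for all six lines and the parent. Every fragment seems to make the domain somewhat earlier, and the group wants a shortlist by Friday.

Six successes make me wonder about the one thing all six lines share. Before ranking fragments, I need to know what the marker does alone.

My first job is to align its promoter sequence against mouse and human PGK. Mouse PGK can advance a silent late domain even when it drives only a short resistance transcript. If that is what we used, we could spend a year dissecting an inert fragment. The marker could also be masking real differences, so I cannot assume it adds a constant.

If it is mouse, I will ask for excision or a rebuild with human PGK, which permits selection and seldom alters timing. CAG would probably be worse. I also need the transcript to be short, terminated and not directed into a long gene, because human PGK can advance timing when it drives a long one.

Next I need a line with only the cassette, on the same allele at the same site, grown in biological replicates. The promoters have been directly compared at just one locus in one cell type, so I want this line whichever species turns up.

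For every line, I will compute log2(early/late) by allele in 50-kb bins. The advance is (edited minus homolog) minus (that difference in the parent), which removes natural asynchrony between homologs. I will test single bins and the domain mean.

The cassette-only advance must stay within replicate variation. The shortlist depends on that null, and two fractions can miss small changes in very late regions, so I will request multi-fraction Repli-seq.

Finally, I want allele-resolved nascent RNA from control and fragment lines to reveal readthrough. A shifting control means removing or redesigning the cassette. A fragment that boosts transcription must be remeasured without the marker before I credit it with independent activity.

On Friday I can deliver the promoter's identity and a list clearly marked provisional.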